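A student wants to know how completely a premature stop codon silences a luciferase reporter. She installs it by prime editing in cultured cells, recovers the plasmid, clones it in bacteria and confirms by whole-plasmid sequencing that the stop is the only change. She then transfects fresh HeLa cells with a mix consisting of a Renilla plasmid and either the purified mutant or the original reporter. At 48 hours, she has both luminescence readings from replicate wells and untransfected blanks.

**Question 1. The usual approach attributes a fall in normalized signal to the stop codon. When is that flawed?**

It is flawed when protein is measured in cells where the editor is still being directed to the gene. A targeted nickase can depress reporter protein without changing the sequence, and RT-qPCR may show nothing. The drop relative to a non-targeting guide then tends to exceed the share of edited copies. Such experiments call for a control with the same pegRNA and a nickase that has no reverse transcriptase, along with sequencing to establish efficiency.

**Question 2. Does that concern apply to these HeLa cells?**

It does not. The editing took place in an earlier culture, and the cells being measured received only purified reporter plasmids. They contain neither editor nor pegRNA, so nothing is targeting the luciferase gene. A nickase group would control for something that never happens in these wells. She also has no editing efficiency to estimate, because her mutant plasmid is a sequence-verified clone. The ordinary comparison of mutant with original answers her question.

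**Question 3. How should she calculate and report the result?**

First, she subtracts the mean blank from each reading, treating the two channels separately. Second, she divides reporter luminescence by Renilla luminescence in each well to allow for differences in delivery. Third, she averages those ratios to obtain M for the mutant and W for the original. The fraction of activity remaining is M/W, and the fraction lost is 1 − M/W.

She then repeats the calculation across independent transfections, ideally with separate plasmid preparations, and gives the mean and spread. If the mutant is indistinguishable from the blanks, she states that its activity is below the detection limit. She can report the loss as the effect of the stop codon, with no further correction.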